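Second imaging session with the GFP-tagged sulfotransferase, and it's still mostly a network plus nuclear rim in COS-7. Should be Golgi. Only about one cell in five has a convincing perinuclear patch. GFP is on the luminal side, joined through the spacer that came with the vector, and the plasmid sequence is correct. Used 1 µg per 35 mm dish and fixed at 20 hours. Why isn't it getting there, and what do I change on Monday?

A network plus nuclear rim is ER, and my best bet is that overexpression is outrunning folding or export. COS-7 cells amplify plasmids carrying an SV40 origin, and the occasional patch suggests the fusion can reach the Golgi. Check your existing slides first: if dim cells have patches and bright ones have networks, dose is the likely cause.

On Monday, transfect 100, 250 and 1,000 ng, made up to 1 µg with empty carrier DNA. At 20 hours, fix one set and give a duplicate 50 µg/ml cycloheximide for three to four hours. Stain for GM130 or giantin to confirm the patches are Golgi. If the Golgi brightens as the ER clears, export is simply slow, and less DNA plus the chase should do.

If even dim cells retain it, suspect the fusion next. GFP may be disturbing the catalytic domain, so replace the vector spacer with a flexible linker of about 15 residues and use monomeric superfolder GFP, which folds better in the lumen. Order those primers now. A third possibility is a limiting partner, since some Golgi enzymes leave the ER as complexes. Coexpress it if yours has one.

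The fallback is a small HA tag or, if you only need localization, GFP fused to just the tail, transmembrane segment and stem.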